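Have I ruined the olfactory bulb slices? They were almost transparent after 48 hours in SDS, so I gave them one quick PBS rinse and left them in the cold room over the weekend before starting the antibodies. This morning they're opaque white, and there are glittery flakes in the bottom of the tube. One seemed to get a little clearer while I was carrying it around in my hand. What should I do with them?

They're almost certainly fine. SDS precipitates in the cold, and one rinse leaves plenty inside the tissue. That explains the whiteness, the flakes and the clearing in your warm hand.

Warm them to 37°C until the crystals dissolve, usually within an hour or two. Then wash in 10 to 15 mL of PBS with 0.1% Triton X-100, shaking at 37°C, with three or four changes over 24 hours, since leftover SDS spoils antibody binding. If flakes persist, use potassium-free buffer, because potassium also precipitates SDS.

Before staining, chill a sample of the last wash. If it clouds, wash another day. Mild haze in PBS is normal and disappears with index matching. Any slice that stays chalky can go back into SDS overnight at 37°C, followed by the same washes.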